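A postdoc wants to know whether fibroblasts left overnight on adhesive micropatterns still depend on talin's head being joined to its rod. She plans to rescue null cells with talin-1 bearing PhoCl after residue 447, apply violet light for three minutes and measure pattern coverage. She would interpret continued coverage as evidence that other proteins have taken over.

This design could miss an essential linkage, because PhoCl at that position leaves fibroblasts spread even under intense illumination. AsLOV2-Zdk2 often collapses them in tens of seconds with weak blue light.

She should coexpress head–mCherry–AsLOV2(V416L) and Zdk2–YPet–rod, verify that rescue in darkness takes both, and pulse repeatedly at 458 nm, starting around 3.2 mW/cm² with four scan iterations. An identically lit, light-insensitive control must remain unaffected. Imaging at 514 and 561 nm, never 488 nm, lets her look for color separation.

I recommend replacing the insert and requiring confirmed release plus mechanical stress before claiming that other proteins suffice.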